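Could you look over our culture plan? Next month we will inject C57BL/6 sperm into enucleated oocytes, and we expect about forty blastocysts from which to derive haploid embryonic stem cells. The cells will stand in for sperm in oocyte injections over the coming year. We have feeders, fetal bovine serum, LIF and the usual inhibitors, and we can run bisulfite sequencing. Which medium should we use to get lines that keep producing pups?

Use two media in succession, with the same inhibitors in both. Pups depend on paternal methylation at the H19 and IG differentially methylated regions (DMRs). Standard 2i erodes it, and replacing the MEK inhibitor with a Src inhibitor (a2i) only delays the loss if serum stays. Outgrowths started without serum, however, fail to passage.

1. Add 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin to both media. Always use fibroblast feeders.
2. Plate zona-free blastocysts in DMEM with 15% fetal bovine serum, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
3. After one or two passages, move permanently to serum-free DMEM/F12 and Neurobasal (1:1) with N2, B27 and 2 mM GlutaMAX. This is the decisive step, so take it even if the cells look excellent.
4. Sort regularly for haploid cells.

The evidence covers only a few lines, so bisulfite-sequence both DMRs at early and late passages. Deliver pups by caesarean section, because natural births hide the growth-retarded ones that signal imprint loss.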